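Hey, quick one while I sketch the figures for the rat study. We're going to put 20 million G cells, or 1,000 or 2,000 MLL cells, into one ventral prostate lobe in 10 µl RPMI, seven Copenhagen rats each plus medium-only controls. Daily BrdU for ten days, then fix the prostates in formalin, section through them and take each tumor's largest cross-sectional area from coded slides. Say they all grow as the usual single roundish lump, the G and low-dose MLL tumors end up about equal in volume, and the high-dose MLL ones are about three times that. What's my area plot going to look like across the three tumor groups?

I'll start with the geometry. For similarly shaped lumps, volume goes with the cube of the radius and the largest cross-section with its square. Three times the volume therefore gives about 1.44 times the diameter and 2.08 times the area.

Could one section misrepresent size? It could if one group grew as flat plaques or scattered nodules, but you've specified single roundish lumps. To erase a twofold area difference, the larger tumors would have to put all their extra volume into being three times as long perpendicular to the cut. Sectioning through them also makes missing the centre a small error, since a cut a fifth of a radius off centre loses only 4% of the area. I'm comfortable with the measurement.

I do pause over the G inoculum. At roughly 1 to 2 picolitres per cell, 20 million cells occupy 20 to 40 µl before adding medium, so they won't fit in 10 µl. That count or volume needs correcting before you inject, although it doesn't alter the plot for the final tumor volumes you're supposing.

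So I'd sketch G and low-dose MLL at about the same height, with high-dose MLL about twice as high, giving roughly 1 : 1 : 2.1 with individual rats scattered around each level. I'd label the axis as maximal cross-sectional area. If you also want to show the threefold volume difference, raise each animal's area to the power 1.5 before averaging and normalizing.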